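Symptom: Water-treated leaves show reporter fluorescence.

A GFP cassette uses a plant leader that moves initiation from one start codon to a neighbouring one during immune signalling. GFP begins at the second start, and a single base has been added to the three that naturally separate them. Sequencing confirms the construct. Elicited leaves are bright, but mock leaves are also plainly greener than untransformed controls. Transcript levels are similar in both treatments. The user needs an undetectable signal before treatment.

Likely cause: Some resting ribosomes scan through the first start and initiate at GFP. The added base diverts only those that use the first start, so it cannot remove this background.

Remedy: Keep the frameshift, and add both a strong first-start context and a spacer. Applying just one is likely to leave some signal. People often spare the native context to protect induction, but the elicited response can persist with a consensus start and without the native downstream coding sequence.

1. Confirm that the complete leader is present. The portion nearest the starts may be unable to switch.
2. Install an adenine-rich Kozak context directly upstream of the first start, with a purine at position −3.
3. Lengthen the interval by about 15 nucleotides. Five histidine codons are a suitable choice.
4. Count the intervening bases. The existing four plus 15 make 19, so no further base is needed. A multiple of three would put the first start back in frame.
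5. Remove any accidental start codon, and any stop in the first start's frame ahead of GFP, because termination there could allow reinitiation.

Verification: Treat the rebuilt cassette, the original, and context-only and spacer-only variants with water and elicitor. Include in-frame partners as positive controls. Back up microscopy with an immunoblot or luciferase assay, and look for increased protein without increased mRNA.

If the problem remains: For continued leak or poor induction, alter the spacer in three-base increments and vary the context strength. Residual protein in agroinfiltrated tissue may reflect immunity triggered by Agrobacterium or a difference in host species. Examine stable transformants before discarding the cassette.

Limits: Support for this fix is largely qualitative and confined to a single leader whose mechanism is unresolved. Fifteen nucleotides is not an established optimum. Leaders governed by upstream open reading frames or downstream hairpins may behave differently, and those elements should stay wherever evidence shows that they are required.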